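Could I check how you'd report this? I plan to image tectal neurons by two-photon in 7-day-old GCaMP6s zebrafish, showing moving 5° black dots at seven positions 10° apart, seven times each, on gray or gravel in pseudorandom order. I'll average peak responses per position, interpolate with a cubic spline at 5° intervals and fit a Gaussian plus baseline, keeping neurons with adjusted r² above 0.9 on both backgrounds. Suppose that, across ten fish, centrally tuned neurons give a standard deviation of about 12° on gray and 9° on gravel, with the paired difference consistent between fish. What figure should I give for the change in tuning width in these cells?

The spline adds points you never measured, so could it manufacture the narrowing? It would need peaks sharp enough to fall between your positions. Standard deviations of 9° and 12° mean full widths at half maximum of about 21° and 28°, so 10° spacing samples both adequately, and central cells have both flanks covered. Any distortion should be a small fraction of a degree, far short of 3°, and both backgrounds get the same treatment. I'd take the paired difference in each fish and calculate its confidence interval across the ten. Report that tuning in these cells is about 3° narrower on gravel, with the standard deviation falling from 12° to 9°, a 25% reduction.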